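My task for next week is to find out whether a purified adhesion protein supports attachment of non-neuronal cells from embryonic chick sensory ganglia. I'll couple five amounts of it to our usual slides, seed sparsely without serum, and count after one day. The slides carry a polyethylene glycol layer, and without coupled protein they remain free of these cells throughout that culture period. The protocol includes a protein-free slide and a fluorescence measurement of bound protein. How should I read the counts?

Most people would plot attached cells against bound protein and take the curve at face value. I should think about when that misleads.

It misleads with the adhesion protein ALCAM on ordinary glass. In sparse, serum-free chick sensory cultures, non-neuronal attachment hardly changes with coating dose, although it follows ALCAM density on a nonstick surface. The likely explanation is that cells can already grip the background. Findings vary among labs, so anyone coating plain glass should check their own blanks and dose series before dismissing a protein.

My slides, however, hold none of these cells until protein is coupled to them, and that remains true for the whole day. There is no background attachment to cover up a modest effect. The protocol also measures how much protein is present, so I won't mistake failed coupling for a lack of response.

If counts rise with bound protein, I'll report that it supports attachment. If the slides stay empty despite bound protein, I'll report no support from this preparation at these amounts. I'm running the protocol as written.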